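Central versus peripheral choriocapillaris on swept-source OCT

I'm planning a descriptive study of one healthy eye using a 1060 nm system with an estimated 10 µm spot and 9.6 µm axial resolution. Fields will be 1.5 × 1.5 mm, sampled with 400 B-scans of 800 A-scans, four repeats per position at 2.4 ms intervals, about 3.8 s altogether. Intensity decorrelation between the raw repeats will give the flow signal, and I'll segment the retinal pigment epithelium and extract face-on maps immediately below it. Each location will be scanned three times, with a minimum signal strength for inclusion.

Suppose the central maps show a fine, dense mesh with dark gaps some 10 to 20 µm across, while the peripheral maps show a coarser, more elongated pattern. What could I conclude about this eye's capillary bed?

I first want to know whether motion could swamp the flow signal, since the repeats are unregistered. Ordinary drift at roughly 100 to 300 µm per second moves the retina less than 1 µm in 2.4 ms, well below the resolution in either direction. Microsaccades during the 3.8 s would leave recognisable stripes or breaks, rather than a mesh throughout the field.

Next I consider whether the fine pattern could be speckle. Sampling is about 1.9 by 3.75 µm, which is adequate for a 10 µm spot, but the smallest gaps are at the resolution limit. With four repeats, some individual dark spots will be noise. Gaps nearer 20 µm should be resolvable, and registering the three scans will show which recur. This limits measurement of individual gaps more than description of the overall pattern.

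My most serious concern is off-axis defocus and astigmatism, which can coarsen and stretch an image. Blur of a few tens of micrometres is possible far peripherally, so it could exaggerate the difference. However, it would stretch everything in a common direction, including speckle and overlying retinal capillaries, which gives me a check within the same volumes. It would not readily create long, distinct channels that branch and change direction. Established anatomy also predicts a tight central mesh opening into wider, longer peripheral loops, so I think blur is unlikely to be the whole explanation.

I would conclude that the maps most likely show this eye's normal regional choriocapillaris architecture, dense centrally and coarser and more elongated peripherally, with recurring features and sharp overlying vessels as the supporting evidence. I would report the 10 to 20 µm gaps as approximate apparent flow voids, without treating them as exact intercapillary distances or signs of capillary loss.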